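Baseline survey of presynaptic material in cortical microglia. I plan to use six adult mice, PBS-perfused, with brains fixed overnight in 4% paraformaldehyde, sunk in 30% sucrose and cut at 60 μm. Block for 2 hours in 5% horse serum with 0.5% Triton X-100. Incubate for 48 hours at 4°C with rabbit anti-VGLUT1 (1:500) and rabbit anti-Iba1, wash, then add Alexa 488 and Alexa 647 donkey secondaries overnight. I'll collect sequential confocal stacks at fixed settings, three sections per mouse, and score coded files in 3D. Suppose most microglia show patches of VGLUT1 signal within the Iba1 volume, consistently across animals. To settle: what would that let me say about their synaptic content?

Let's draw what each secondary sees. We have rabbit IgG on VGLUT1 and rabbit IgG on Iba1, so both donkey secondaries must be anti-rabbit, and neither can tell the primaries apart. We add them together, probably at a few micrograms per milliliter each, or roughly 10 to 30 nM. With similar concentrations and binding rates, they compete for the same sites, and each primary collects a roughly even mixture of 488 and 647.

Now we can compare sizes. Engulfed VGLUT1 might occupy roughly a percent of a healthy microglial cell, while Iba1 runs throughout its cytoplasm. That abundant Iba1 will appear in our VGLUT1 channel, and local differences in thickness and staining will make it look patchy after thresholding. In the other direction, cortex has about one excitatory terminal per cubic micrometer, and these will appear in our Iba1 channel and corrupt the cell mask. Even a few percent of cross-labeling would rival the real signal, and we expect something nearer half. Sequential scanning cannot help, because both dyes are physically on both targets. Coded scoring will faithfully reproduce the artifact in every mouse.

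We also have an axial resolution of roughly 0.6 to 0.8 μm, comparable to a terminal or a fine process, so neighboring boutons can appear internal. That will matter once the staining is fixed, but it is secondary here.

So we could say nothing about synaptic content from this result, because we would get it even with no engulfment. We should switch to guinea pig anti-VGLUT1 with rabbit anti-Iba1, use cross-adsorbed secondaries, and check each primary alone with both secondaries. Adding rat anti-CD68 would let us count puncta enclosed in microglial lysosomes. Running anti-Iba1 alone with the present secondaries should show the false VGLUT1 signal directly.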